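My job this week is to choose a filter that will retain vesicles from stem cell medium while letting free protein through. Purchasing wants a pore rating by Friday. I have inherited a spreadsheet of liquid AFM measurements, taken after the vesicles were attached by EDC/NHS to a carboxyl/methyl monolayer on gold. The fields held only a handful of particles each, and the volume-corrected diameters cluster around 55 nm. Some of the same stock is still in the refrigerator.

I cannot pick a pore from those numbers yet. That surface can make vesicles appear roughly half their size, possibly by rupturing them or capturing mainly small ones, and no volume correction restores missing material. The sparse fields fit that worry. I will remeasure on mica treated with 0.01% poly-L-lysine and then 0.2% glutaraldehyde, 30 minutes each with PBS rinses, which tends to retain more and taller vesicles. Evidence for this choice is limited, so I will check both distributions against electron microscopy of the stock and select the filter using the closer match.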